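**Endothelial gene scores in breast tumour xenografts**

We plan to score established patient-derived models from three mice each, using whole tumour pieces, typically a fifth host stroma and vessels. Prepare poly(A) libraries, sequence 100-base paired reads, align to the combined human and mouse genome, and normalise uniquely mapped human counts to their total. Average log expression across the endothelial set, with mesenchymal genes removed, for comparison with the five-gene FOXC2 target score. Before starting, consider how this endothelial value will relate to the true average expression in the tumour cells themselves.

Let's start with the imbalance: mouse vessels express endothelial genes strongly, while the human tumour cells may barely express them. Could a little misassignment swamp the real signal? Human and mouse coding sequences differ at roughly 15% of positions, and untranslated regions differ more. Across 200 sequenced bases we therefore expect around 30 differences, against less than one sequencing error. With both genomes available, mouse pairs overwhelmingly align to mouse, and pairs from identical stretches are dropped as ambiguous.

We can put rough numbers on what remains. If endothelium supplies 2% of the RNA and a marker makes up 1,000 counts per million there, we get 20 per million overall, or 600 pairs in a library of 30 million. Allowing 0.1% to map uniquely to human gives us less than one false pair. A tumour transcript at just one count per million gives about 24. Leakage would need to reach about 4% to rival even that weak signal, which is implausible across a whole gene set.

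Next we ask whether host content or discarded reads pull the value down. A fifth of the tissue being mouse costs us roughly a fifth of our depth, but it does not dilute the score, because both the gene counts and their denominator are human. Discarding ambiguous pairs can trim unusually conserved genes, but that loss should be small across the set and similar between models.

We should therefore expect the endothelial value to track the tumour cells' own average expression closely, on a relative log scale, without appreciable inflation by mouse vessels or dilution by stroma. It is suitable for comparison with the FOXC2 target score as planned.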